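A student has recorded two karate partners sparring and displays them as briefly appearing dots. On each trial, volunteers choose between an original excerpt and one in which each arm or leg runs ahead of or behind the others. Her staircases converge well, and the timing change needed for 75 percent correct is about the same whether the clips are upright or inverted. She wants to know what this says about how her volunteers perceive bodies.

**1. Can she conclude that biological motion processing was absent?**

No. Moving limbs in time as units yields similar thresholds in both orientations even when people perceive biological motion. A likely reason is that both alternatives still look human, so inversion harms them equally.

**2. How should she rebuild the altered clips?**

She should break the timing within limbs. In all figures, she omits the head and keeps three randomly chosen limbs of three joints each. For a segment lasting S, about 1.5 seconds, she draws three offsets between −kS/2 and +kS/2, where k is scrambling strength. Each limb receives those same offsets, assigned to its joints in a new random order. Each joint appears where it was at time t plus its offset.

**3. What should she expect, and how can she check it?**

Separate staircases on k should give an inverted threshold about twice the upright one. Giving each whole limb one of the three offsets provides an equally perturbed control, whose ratio should stay near one. The supporting evidence comes from few observers, so she should run both.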